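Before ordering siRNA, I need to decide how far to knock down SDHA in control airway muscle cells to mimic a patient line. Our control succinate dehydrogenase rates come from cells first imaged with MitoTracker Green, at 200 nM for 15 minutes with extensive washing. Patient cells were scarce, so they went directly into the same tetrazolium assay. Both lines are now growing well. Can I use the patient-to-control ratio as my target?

That ratio is probably too high, so you would aim for too mild a knockdown. Only your controls received MitoTracker Green, which can leave maximal activity depressed after washing, even in an assay with an artificial electron carrier. There is no accepted multiplier that recovers the native rate.

Assay both lines unlabelled, side by side, with saturating succinate. Fit the linear rise in optical density at 570 nm and subtract each line's succinate-free slope. At equal path length, the fraction of activity to remove is 1 − (patient slope/control slope). Titrate the siRNA to that activity, again in unstained cells. The dye effect is not widely characterised, so add stained controls to learn how much it shifted your baseline.

If you also want to match activity per mitochondrial volume in individual cells, label every group with matrix-targeted GFP and divide each rate by that cell's volume density. First check that labelling and imaging preserve activity, using 20–30 cells per group. Keep the earlier dye volumes out of this comparison, since GFP can give larger ones.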